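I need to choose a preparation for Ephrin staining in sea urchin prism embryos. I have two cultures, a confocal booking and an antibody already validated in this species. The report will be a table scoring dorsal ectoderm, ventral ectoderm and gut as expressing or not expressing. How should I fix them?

Cross-reactivity is the obvious worry, but the validation answers it. I am, though, reading location from treated material, and treatment can selectively erase things. Collagen's X-ray signal can drop out of resin-embedded muscle, cause unknown, while the filaments still show. Here, routine fixatives lose the basal cytonemes carrying most Ephrin signal, so measuring its reach would require 20 minutes in PIPES–EGTA–magnesium fixative.

To mislead me, however, the loss would have to change an entry in my table. I'm only naming the expressing tissue, and its cell bodies still stain correctly without their projections. Ordinary seawater formaldehyde will do. I'll fix both cultures alike, wash in PBS, block, stain and score the three tissues.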